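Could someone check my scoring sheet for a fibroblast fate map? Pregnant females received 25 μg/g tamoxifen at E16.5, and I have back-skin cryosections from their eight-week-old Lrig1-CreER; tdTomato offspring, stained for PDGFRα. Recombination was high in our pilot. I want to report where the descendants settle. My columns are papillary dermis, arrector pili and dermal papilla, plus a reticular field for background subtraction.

An efficiently induced Lrig1 trace extends below the upper dermis, so your background field will probably contain real descendants. Subtracting it would erase one positive compartment and understate the others. Label concentrated in arrector pili and dermal papilla is typical of sparse induction. With your efficiency, expect papillary label together with abundant sheath cells, reticular fibroblasts and the odd Sca1+ cell in otherwise largely negative fat.

Take your background from uninduced mice of the same genotype, and add columns for sheath, reticular dermis and adipocyte-layer stroma. For each fibroblast compartment in each mouse, divide the number of tomato+ PDGFRα+ cells by the total number of PDGFRα+ cells. Keep the sheath apart from interfollicular fibroblasts, and keep mature adipocytes out of the stromal count. Identify deep cells with Sca1, since Dlk1 protein is gone by adulthood, and compare mice at the same hair cycle stage.

Retain animals with reticular label. The expected pattern comes mostly from small adult cohorts, so your own counts will have to establish how large that fraction is.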